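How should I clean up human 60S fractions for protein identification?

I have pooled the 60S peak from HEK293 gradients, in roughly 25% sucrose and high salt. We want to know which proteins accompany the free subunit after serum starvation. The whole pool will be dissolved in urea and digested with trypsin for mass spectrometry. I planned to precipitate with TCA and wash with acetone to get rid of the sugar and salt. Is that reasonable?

Yes, go ahead. Taking sucrose away from free subunits is a concern when they must stay folded through concentration and freezing for cryo-EM. There they can clump or lose order in their outer rRNA, which can then be misread as biology. Your entire sample is going into urea and trypsin, so the measurement does not depend on its fold. The gradient has already determined which proteins are in the pool.

Add TCA to about 15–20% and leave the tubes on ice for at least 30 minutes. Diluting the fractions two- or threefold beforehand helps the precipitate sediment through the dense solution. Spin at top speed in a cold microcentrifuge, wash the pellet twice with cold acetone and dry it only briefly, because an overdried pellet is hard to dissolve. Take it up in buffered 8 M urea, reduce and alkylate, and dilute below 2 M urea before adding trypsin. Desalt the peptides on C18.

Process fed controls alongside, and remember that sedimenting with the 60S does not by itself prove binding.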